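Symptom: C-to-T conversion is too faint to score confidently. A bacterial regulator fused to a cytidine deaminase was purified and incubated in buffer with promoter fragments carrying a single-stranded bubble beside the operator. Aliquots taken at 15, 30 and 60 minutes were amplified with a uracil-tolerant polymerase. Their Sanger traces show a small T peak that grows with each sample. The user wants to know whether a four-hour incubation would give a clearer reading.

Remedy: Extend the incubation. Extra time can cost signal when such a fusion is expressed in dividing bacteria, where editing may peak after about a day and then fall, probably because edited cells are outgrown. This tube holds only protein and DNA, so nothing can outgrow a converted molecule. Expect conversion to rise, then level off as substrate or enzyme activity runs out. Run the four-hour reaction beside a deaminase-only control, since background also builds up. If conversion stalls while still faint, add fresh enzyme.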